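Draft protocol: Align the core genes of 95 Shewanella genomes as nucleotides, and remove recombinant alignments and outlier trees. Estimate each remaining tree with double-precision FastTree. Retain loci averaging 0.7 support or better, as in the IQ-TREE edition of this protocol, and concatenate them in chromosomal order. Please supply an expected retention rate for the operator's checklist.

Comments: This edition changes the instrument but keeps the specification. When instruments disagree systematically, the pass rate reflects which one was used as well as the quality of the material.

FastTree reads much higher than IQ-TREE on such loci, probably because its model fits less well. Expect roughly 90% retention or more, compared with about half, though these sizes may vary between datasets. An operator would tick that off as excellent data when hardly any selection had occurred.

The 0.7 cutoff needs IQ-TREE scores to do its job, so amend the draft as follows.

1. Run IQ-TREE on each locus with `-m MFP -fast -alrt 1000 -T 1`.
2. Average the internal supports, counting zeros, and divide by 100.
3. Inspect the distribution and apply 0.7, treating half retained as a loose guide.
4. Enter the program, model, cutoff and retained fraction on the checklist.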